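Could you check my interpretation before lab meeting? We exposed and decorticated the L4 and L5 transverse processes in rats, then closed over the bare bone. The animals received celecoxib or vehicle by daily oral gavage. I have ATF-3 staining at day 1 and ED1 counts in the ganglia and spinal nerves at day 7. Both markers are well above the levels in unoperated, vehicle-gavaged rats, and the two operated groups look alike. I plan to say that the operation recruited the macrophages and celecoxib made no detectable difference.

Your interpretation fits the design. A rise shared by drug and vehicle groups becomes ambiguous when both carry an implant, such as a buffer-soaked collagen sponge. That material can bring extra macrophages into nearby neural tissue without raising ATF-3 any further. You closed over bare bone and dosed by mouth, so your operated vehicle rats already represent surgery alone, and you need no additional group.

Go ahead with the ordinary analysis.

1. Express ED1-positive cells per tissue area, keeping ganglion and nerve separate, and average the sections to get one value per rat for each tissue.
2. Subtract the unoperated mean from the operated vehicle mean to estimate the effect of the operation.
3. Subtract the operated vehicle mean from the celecoxib mean to estimate the effect of treatment.
4. Give confidence intervals for both differences, and present ATF-3 as supporting evidence of neuronal injury.

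At the meeting, say that surgery increased macrophages and that celecoxib had no detectable effect on day 7 counts. Show the treatment interval so people can see how large a benefit remains possible.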